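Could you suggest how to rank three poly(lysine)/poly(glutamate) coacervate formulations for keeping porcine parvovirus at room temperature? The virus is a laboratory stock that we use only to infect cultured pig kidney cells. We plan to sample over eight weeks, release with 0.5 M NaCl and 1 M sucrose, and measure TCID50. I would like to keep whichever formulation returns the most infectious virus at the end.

Your proposed ranking is the right one. Recovered titer can mislead when this kind of material is injected into mice with alum, because it raises less IgG than free virus even while infectious. Your stock goes only into cell cultures, so the assay measures exactly the property you need.

Load replicate aliquots of each formulation with the same amount of virus, and store free virus in buffer beside them. Titrate at the start and at each sampling date, using a fresh aliquot each time. Keep the release procedure, cells and scoring method constant, and include the usual uninfected wells.

For each formulation, calculate log loss as log10(starting titer) − log10(stored titer), correcting for dilution during release. Report the starting recovery as well, since a formulation can be stable yet return little of what you loaded. Plot the replicate titers with confidence intervals so that you can distinguish a real advantage from assay scatter.

Go ahead and keep the formulation that gives the highest recovered infectious titer at eight weeks.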